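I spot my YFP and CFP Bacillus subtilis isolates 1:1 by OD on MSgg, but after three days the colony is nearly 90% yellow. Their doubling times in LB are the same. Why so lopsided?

Most likely the yellow isolate really does outcompete the cyan one on MSgg. Doubling time in shaken LB says little about a colony living on glycerol and glutamate, where the strain that starts sooner or spreads better through matrix and surfactin production takes the growing edge. Direct antagonism is the next candidate, as it is common between B. subtilis isolates. The other two are a misleading readout, since CFP is dim against the colony's autofluorescence, and an unequal start, since chains and lysis distort the relationship between OD and viable cells.

Check the number first. Disperse a whole colony with mild sonication, plate it, and score about 200 colonies by fluorescence, doing the same for the inoculum and a day-one colony. If the final counts are near 50:50, the problem is imaging or reporter expression, which can fade as cells sporulate. Set thresholds with single-colour and unlabelled colonies, or replace CFP with a red marker such as mKate2. If the inoculum is already skewed, mix washed, mid-exponential cultures using a separate CFU-to-OD calibration for each.

In the same run, spot each isolate alone and each against its own untagged parent, adding a colour swap if you have the strains. An advantage that follows the colour, or a tagged strain losing to its parent, means you should try fresh transformants with the same promoter and integration site. If yellow makes a wider colony alone, spreading is the likely explanation, while growth curves in liquid MSgg will reveal a difference in lag or growth rate. For antagonism, spot the two a few millimetres apart and put yellow on a cyan lawn, looking for a boundary line or halo.

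If the advantage follows the isolate, 90% is a result worth reporting. Should you need a balanced colony for imaging, try yellow to cyan ratios of 1:3 and 1:10 and look at 24 and 48 hours. Keep the spot constant, say 2 µl at OD600 1, because founder density strongly affects how much the strains segregate.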